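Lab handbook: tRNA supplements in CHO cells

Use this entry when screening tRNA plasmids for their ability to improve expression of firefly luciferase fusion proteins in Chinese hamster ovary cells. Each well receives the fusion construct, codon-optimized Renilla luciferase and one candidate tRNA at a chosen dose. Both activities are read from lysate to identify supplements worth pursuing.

1. Divide each luciferase reading by total lysate protein, then by its zero-dose equivalent. Using Renilla as the denominator would conceal any shared increase.
2. Report Renilla separately, whatever its codons. A scarce tRNA can stimulate reporters nearly lacking its matching codon, as tRNA-Thr(UGU) does with optimized GFP in HEK293 cells.
3. Titrate each candidate with Renilla alone, because that example does not establish what happens in CHO cells. Normalize to Renilla only if it stays constant.
4. Average independent transfections, because protein content cannot correct for uptake.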